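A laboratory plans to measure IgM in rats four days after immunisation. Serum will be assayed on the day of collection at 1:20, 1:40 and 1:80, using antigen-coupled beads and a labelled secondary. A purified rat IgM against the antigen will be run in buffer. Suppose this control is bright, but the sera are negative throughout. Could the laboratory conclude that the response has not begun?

Most people would first suspect faulty beads or secondary, but the bright control clears both. It does so in clean liquid, however, whereas the unknowns are crude. Native constituents can restrain a reaction that works perfectly without them, and agreement between dilutions is no proof of their absence. Protease digestion of plasma, for example, stays depressed even at low loadings until small solutes are dialysed away.

Here the candidate is complement, and the risk is dating the response too late. In mouse serum it can suppress bead signals two- to tenfold, leaving weak IgM undetected at any dilution. For rats this is only a suspicion, and findings differ among laboratories.

To settle it, heat an aliquot of each serum at 56°C for 30 minutes before diluting, and run it beside the untreated one from 1:20 to 1:160. Give each treatment and dilution its own cutoff from about 25 unimmunised rats, because heating can raise the background. Keep the heating if it improves separation from these negatives, and report any remaining negatives as not detected under these conditions.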